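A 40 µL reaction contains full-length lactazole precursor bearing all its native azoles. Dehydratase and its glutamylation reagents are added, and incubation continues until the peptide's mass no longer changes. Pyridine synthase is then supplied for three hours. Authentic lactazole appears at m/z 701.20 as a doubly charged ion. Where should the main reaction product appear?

The product's mass records how many serines reacted before ring closure. Azole formation leaves five, and native maturation dehydrates four. With no synthase available to capture the intermediate, the slow fifth site reacts too, since the azoles do not block it.

The linear peptide therefore loses 5 × 18.011 = 90.055 Da instead of 72.044 Da. Cyclization removes the same leader amide and water either way, so the difference persists:

m/z = 701.20 − 18.011/2 ≈ 692.2.

Expect mainly Dha4-lactazole, and verify the site by MS/MS. The heavier product, near 710.2, would dominate if dehydratase and synthase had entered together after the azoles.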